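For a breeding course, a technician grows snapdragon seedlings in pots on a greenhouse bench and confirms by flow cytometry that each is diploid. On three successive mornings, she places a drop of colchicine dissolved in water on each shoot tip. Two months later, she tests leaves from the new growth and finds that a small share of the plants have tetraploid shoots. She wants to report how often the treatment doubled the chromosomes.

Question 1. When is a low tetraploid yield hard to credit to the drug?

Answer. It is doubtful when explants were shaken in liquid medium with solvent, which can produce polyploids by itself. That calls for a matched solvent-only control screened for ploidy.

Question 2. Does that apply here?

Answer. No. These were intact, verified diploids given aqueous drops in their pots, with no shaken culture or organic solvent.

Question 3. What should she report?

Answer. She can reasonably credit colchicine, and report plants with tetraploid shoots divided by plants treated, with a binomial confidence interval.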